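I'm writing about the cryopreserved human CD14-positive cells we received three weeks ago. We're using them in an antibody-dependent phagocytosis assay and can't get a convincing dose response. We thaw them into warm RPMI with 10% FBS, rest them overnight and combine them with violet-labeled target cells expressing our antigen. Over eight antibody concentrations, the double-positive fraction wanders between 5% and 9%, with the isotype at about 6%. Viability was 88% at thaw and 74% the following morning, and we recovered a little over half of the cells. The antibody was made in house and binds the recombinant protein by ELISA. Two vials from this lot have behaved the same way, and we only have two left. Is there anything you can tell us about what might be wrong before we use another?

My first suspect is the overnight rest, since monocytes stick to plastic and your recovery and viability suggest you're assaying a depleted, stressed population. However, ELISA binding doesn't establish that your antibody binds cells.

1. Before thawing again, confirm binding to live targets by flow, and check that the Fc engages human receptors, as human IgG1 does.
2. Thaw one vial with DNase, rest it for one to two hours in polypropylene, and assay for three hours at about two monocytes per target.
3. Include rituximab with primary B cells, which are small enough to engulf. If only that works, suspect your antibody or targets.
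4. Cell lines, even lymphoid ones, may be too large for monocytes to engulf, though results vary between labs. If you use one, compare it with antigen-positive primary lymphocytes if available, or culture the spare monocytes for six days in 50 ng/mL M-CSF and retest.

If the positive control also fails, keep the last vial and send us the lot number and results so we can investigate.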